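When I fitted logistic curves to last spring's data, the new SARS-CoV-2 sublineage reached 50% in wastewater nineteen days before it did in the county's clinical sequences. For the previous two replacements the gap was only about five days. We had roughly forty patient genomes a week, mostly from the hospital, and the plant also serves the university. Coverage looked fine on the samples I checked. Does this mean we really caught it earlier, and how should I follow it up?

Possibly, but I wouldn't claim nineteen days yet. My best bet is that the sublineage spread first among students, who contribute to the sewage but rarely to hospital sequences. That would be a real lead, though not one you could count on next time.

I'd follow up these explanations, likeliest first.

1. The two sources sampled different populations. Sequence any archived campus sewer extracts, compare with a plant that has no university, and check the rise against spring break. Refit the clinical curve using only sewershed residents, and outpatients if numbers allow. An early rise on campus with the usual gap elsewhere would be persuasive.

2. The clinical midpoint is imprecise. Forty genomes a week can leave it uncertain by several days either way, and more for a slow replacement. Count each hospital outbreak once, bootstrap both datasets, and put an interval on the difference between this gap and the earlier ones. Compare slopes too, since the same head start in log odds becomes more days when growth is slower.

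3. The wastewater share was inflated. Good overall coverage can hide a primer mismatch that favors one lineage. Plot each distinguishing mutation across all samples. They should rise together, so mask any discordant amplicons and refit. Also drop one sample at a time, watching those with high Ct values. Tools with one barcode per lineage, such as Freyja, can also shift abundance between close relatives in either direction, because circulating genomes may share a neighbor's mutations. Depth checks and bootstraps miss this bias. If you used barcodes, rerun the reads with WEPP, which fits individual genomes (haplotypes) from a full mutation-annotated tree. Use a tree covering last spring, sum by lineage, and see whether the crossing moves.

4. The dates or lineage calls differ. Confirm that both curves use collection dates, then reanalyze all three replacements with matching lineage definitions, including descendants.

Start with the dates, bootstrap and mutation plots, which take about a day and need no new sequencing. If the gap survives, do the haplotype fit, then test archived extracts by digital PCR for a distinguishing mutation. If none remain, use statewide clinical sequences split by age to see whether young adults led.

Report the result as an earlier 50% crossing, with its interval. To claim earlier warning, compare when each result actually became available.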